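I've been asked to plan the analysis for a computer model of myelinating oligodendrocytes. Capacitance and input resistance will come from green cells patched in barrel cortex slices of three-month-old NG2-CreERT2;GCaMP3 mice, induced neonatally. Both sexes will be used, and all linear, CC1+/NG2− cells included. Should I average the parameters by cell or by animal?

Either average will describe whatever the inclusion rule lets in, and I haven't seen this rule shown to be exclusive. Borrowed definitions tend to gather extra populations and blend their properties with the intended one. In mouse colon, the accepted dendritic cell markers also pick out some macrophages, distorting what dendritic cells appear to do.

Here, oligodendrocytes acquire a linear I–V curve and that staining pattern before they myelinate. I might hope that age would make such cells a minority, but this reporter is known to dim with maturation, so choosing by eye tends to skip the myelinating ones. I would most likely be fitting a myelinating cell's model to cells without sheaths.

Staging therefore has to precede averaging. I'll request biocytin fills and staining for myelin basic protein (MBP), read in thin confocal sections, with adjacent myelin as the penetration control. Then I'll summarise by animal within each stage, using only cells connected to MBP-positive sheaths for the model. Unverified cells go down as differentiating, putatively premyelinating, and selected by fluorescence. As that may leave nothing to fit, I'll also ask for recordings with a reporter confirmed to remain visible in mature cells.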